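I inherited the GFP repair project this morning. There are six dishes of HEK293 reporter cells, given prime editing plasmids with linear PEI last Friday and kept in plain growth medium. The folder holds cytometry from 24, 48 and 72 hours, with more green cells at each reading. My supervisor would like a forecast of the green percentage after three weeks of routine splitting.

Fitting a saturation curve would have me promising a plateau just where I should expect a drop. The repair won't revert, but my green cells presumably swallowed the biggest dose of PEI and DNA, and their neighbors can multiply while they stall. A starting share p that slips d doublings ends at p/[p + (1 − p)2^d], so a hypothetical 30% becomes about 18% after just one.

I can't get d from these files, and the toxicity explanation isn't settled. I'll keep measuring every third day until the curve flattens, then report that level and its ratio to the 72-hour value.

Someone will ask whether the repair slows growth. I'll sort green and dark cells, rest them, and run twelve-day 1:1 cocultures of green with dark and green with parental cells. If those hold while my dishes slide, delivery is the suspect. Growing cells with and without selection for the reporter's marker will cover silencing.

If we need more, I'll try a milder reagent first, then a continuously selected, integrated editor. I must swap its CMV promoter for CAG, since integration with CMV could leave us worse off. Should editing still be weak after a week, I'll check editor expression before ordering new guides.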